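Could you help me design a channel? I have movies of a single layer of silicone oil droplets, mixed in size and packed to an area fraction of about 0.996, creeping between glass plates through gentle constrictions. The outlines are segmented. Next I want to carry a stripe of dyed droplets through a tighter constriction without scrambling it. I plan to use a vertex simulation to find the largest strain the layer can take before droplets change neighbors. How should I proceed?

Your allowable strain depends on the edge length ℓ at which the simulation swaps neighbors, so calibrate that first. The usual rule waits for the watery junctions to touch: ℓ = α√((1−φ)/ρ), with α ≈ 2.0, area fraction φ and ρ droplets per area. But contacts can collapse abruptly with about one junction width of flat film left, even without adhesion. The default could therefore approve a channel that scrambles your stripe.

1. Track many shrinking contacts, recording the junction center separation when rapid collapse begins. Repeat at other frame and flow rates.
2. Measure φ at the droplet equators in every movie.
3. Simulate your size distribution and strain amplitude quasistatically at several cutoffs, starting near twice the classical one. That factor rests on one emulsion system.
4. Keep the α that reproduces the droplet elongation at which your layer yields, and check it against step 1.

Then screen constrictions, keeping shear slower than droplet relaxation. If ℓ√ρ exceeds about 0.3, the simulation is unreliable, and you should find the allowable strain by imaging.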